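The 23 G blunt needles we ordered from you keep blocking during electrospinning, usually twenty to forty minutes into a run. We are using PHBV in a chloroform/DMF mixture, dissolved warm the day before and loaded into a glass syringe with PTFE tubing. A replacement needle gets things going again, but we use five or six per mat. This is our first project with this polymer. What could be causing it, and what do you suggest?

Most likely, chloroform is evaporating at the tip and leaving a PHBV skin that grows into a plug, although your day-old solution may also be starting to gel. At the next blockage, switch off the voltage and pump, discharge the needle and wipe the tip. If flow returns, suspect drying. Otherwise, release the syringe pressure, remove the needle and dispense a little solution into a vial in the hood to look for haze or lumps.

1. Drying at the tip leaves a crust outside while the solution stays smooth. Wipe every five to ten minutes with the voltage off, shield the tip from direct drafts while keeping extraction running, and adjust the flow to hold a small, steady droplet, starting near 1 mL/h. A 20 or 21 G needle also takes longer to block.

2. Gelation shows up as haze, thickening or soft lumps, because PHBV can slowly crystallize after cooling and DMF is a poor solvent for it at room temperature. Dissolve the polymer in chloroform alone at about 50 °C in a suitable sealed vial, add the DMF slowly just before spinning, and use it that day. Keep DMF to about 10% by volume, and lower the polymer concentration by one or two percentage points if it still thickens.

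3. Undissolved material appears as specks even in fresh solution. Some PHBV grades contain insoluble nucleating agents, so if longer stirring doesn't help, let it settle and decant, or use a 1 to 5 µm PTFE filter in a chloroform-compatible housing.

For your next run, I'd combine a same-day 9:1 chloroform/DMF solution with a 21 G needle and regular wiping, then check that the fiber diameter still suits you. If crusting persists, a gentle flow of chloroform-saturated nitrogen through the outer channel of a coaxial needle suppresses it.

Your blocked needles may be reusable, too. All-metal ones usually clear with a chloroform soak, though plastic hubs and their adhesive may not survive it.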